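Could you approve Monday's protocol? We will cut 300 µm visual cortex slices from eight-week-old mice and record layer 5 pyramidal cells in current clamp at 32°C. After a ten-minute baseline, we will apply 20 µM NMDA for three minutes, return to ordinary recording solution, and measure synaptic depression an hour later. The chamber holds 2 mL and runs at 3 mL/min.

I'd change one step first. The protocol treats turning a valve as the end of exposure. A drug leaves a bath gradually and tissue more slowly still, and that tail matters when the response makes cells more responsive to the remainder.

Your chamber needs two minutes for 95% exchange, even if well mixed. Meanwhile, depolarized neurons have lost the magnesium block that restrains their NMDA receptors. This probably explains why some hippocampal neurons from mice of this age never repolarize after the same treatment. Cortex may behave similarly, although that needs checking. If it does, your average would omit the vulnerable cells.

In hippocampus, the working solution is to follow NMDA immediately with five minutes of the antagonist APV at 100 µM, using a saline with 1.3 mM magnesium and 1 mM ascorbate throughout. Prime a third line and match its delay to the NMDA line, since early APV can prevent depression. Spend Monday piloting this in cortex, counting failures to repolarize and checking that responses fall further than with APV alone.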